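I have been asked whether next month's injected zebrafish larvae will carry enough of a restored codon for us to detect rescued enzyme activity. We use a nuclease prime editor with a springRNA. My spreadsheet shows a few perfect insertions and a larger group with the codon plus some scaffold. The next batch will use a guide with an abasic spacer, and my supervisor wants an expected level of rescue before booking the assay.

My estimate depends on exact reads as a fraction of all reads, and I should carry today's fraction forward unchanged. Adding the scaffold group would overpromise, because in embryos the spacer suppresses those products without measurably converting them into perfect ones, despite its benefit in human cells. For severalfold more restored alleles, I need a pegRNA with roughly 13 nt of homology, which probably guides the second junction. Few loci support this expectation, so I will sequence about ten embryos individually with that guide before we book.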